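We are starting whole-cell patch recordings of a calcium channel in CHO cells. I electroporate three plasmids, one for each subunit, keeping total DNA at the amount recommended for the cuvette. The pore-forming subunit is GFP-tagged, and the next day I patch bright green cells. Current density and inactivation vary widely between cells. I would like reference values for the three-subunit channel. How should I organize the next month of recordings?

Change how you choose cells before collecting more recordings. Green confirms only the pore-forming subunit, and missing auxiliary subunits could explain your scatter. Plasmids delivered together are often not expressed together. After electroporation at fixed total DNA, perhaps only a tenth of expressing cells show all three, even when the visible reporter is bright.

Put distinguishable reporters, such as blue and red proteins, on the other two plasmids. Check bleed-through with single-plasmid transfections. Set each color's threshold on cells given everything except that plasmid, using fixed camera settings. Then patch only healthy, isolated cells above all three thresholds, and record some partial cells for comparison.

Pilot your current mix against a full dose of each plasmid, comparing triple-positive yield, brightness and survival. Full doses may help with electroporation, but expect complete cells to remain a minority. Count any-positive and all-positive cells separately, and plan your coverslips from the latter. These rough expectations come from one other cell line, and dim reporters can hide complete cells, so rely on your own counts.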